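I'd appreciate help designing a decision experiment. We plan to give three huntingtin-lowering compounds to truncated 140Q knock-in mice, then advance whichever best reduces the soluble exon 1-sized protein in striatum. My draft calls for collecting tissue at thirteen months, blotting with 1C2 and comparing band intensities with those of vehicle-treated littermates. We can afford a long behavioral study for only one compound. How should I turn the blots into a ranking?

Your ranking needs a real fragment signal in the vehicle group, and the draft may give you none. In these knock-ins, 1C2 misses the fragment despite the expanded repeat, while mEM48 shows both it and the aggregates. The soluble striatal band can also be gone by a year without any treatment. I would proceed as follows.

1. Verify that your allele encodes the mEM48 epitope, immediately downstream of the proline-rich region of human exon 1.
2. Schedule dosing so that you collect tissue at two to four months.
3. Sonicate each striatum in RIPA buffer. Load equal amounts of whole lysate on 4-12% or 4-20% Tris-glycine gels.
4. Transfer to nitrocellulose with the stacking region intact. Avoid PVDF, which can lose your target while larger species look normal.
5. Validate the assay before using study samples, since labs disagree in their results. Run duplicate lanes of young untreated knock-in, wild type and diluted repeat-matched R6/2 lysate, which gives a stronger signal. Probe one set with mEM48 at 1:50, adjusting for your stock, and the other with 1C2.
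6. Choose the band that lines up with R6/2 and is absent from wild type. Expect roughly 50 kDa, close to mouse IgG heavy chain. If you change gels, it can run near 60 kDa on 12% Bis-Tris or at 85-100 kDa on 3-8% Tris-acetate. Its position does not define its exact endpoint.
7. Blot the study samples with mEM48, including vehicle animals on every gel. Measure within the linear range and normalize for loading. Calculate percent lowering as 100 × (1 − treated mean / vehicle mean), with mice as the replicates.
8. Inspect the stacking region too, because the soluble band can weaken when protein moves into aggregates.

Advance the compound that most consistently lowers the verified soluble band without increasing the aggregate signal.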